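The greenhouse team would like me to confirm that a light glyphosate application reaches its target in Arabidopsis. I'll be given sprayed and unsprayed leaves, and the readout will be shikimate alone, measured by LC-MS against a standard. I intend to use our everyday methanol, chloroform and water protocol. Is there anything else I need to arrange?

The signal arises because glyphosate blocks EPSP synthase, and shikimate piles up upstream of the block. Low doses can raise arogenate too, and about half of that becomes phenylalanine in an unbuffered extract. If phenylalanine were my readout, I'd need a cold pH 10 partition and alkaline resuspension.

But I'm measuring just shikimate. Arogenate doesn't turn into it, and it is recovered equally well by both preparations. I'll run the everyday protocol and read a rise over the unsprayed leaves as evidence that the herbicide reached its target.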